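Anyone watching mouse dentate neurons grow more active over weeks of training might credit learning. But a slow calcium indicator, strongly expressed to reveal their firing, can itself raise their excitability, even causing seizures. Checks at the beginning and end can both look normal.

A flat heat shock reporter in warmed zebrafish embryos is just as easily misread. With the hspb11 reporter, anaesthetising the embryos during heating removes the response, probably by stopping the muscle activity that drives it. In each case, an effect of the observing procedure gets attributed to the animal.

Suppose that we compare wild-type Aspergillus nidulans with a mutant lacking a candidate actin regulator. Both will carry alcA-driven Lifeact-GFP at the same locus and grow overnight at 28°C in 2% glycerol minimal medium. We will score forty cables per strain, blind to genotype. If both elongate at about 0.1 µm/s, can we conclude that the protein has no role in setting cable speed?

Both strains have a probe on the working structure, so even the control is treated, and the treatment may dictate the value in both. Lifeact resembles the indicator in acting through its abundance, and the anaesthetic in quieting the process under study. A real difference could be hidden, and a regulator wrongly discarded.

On glycerol, alcA makes enough Lifeact to stabilise cables and cut elongation to about a sixth of normal, without reducing colony size. Anaesthetic can be withheld during the critical period, but Lifeact must be present during filming, so repeat with less.

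1. Grow and image both strains in 2% threonine plus 0.01% glucose, which gives lower expression than glycerol and restores most of the speed.
2. Record every 100–200 ms for 30–60 s.
3. Check that wild-type cables are 2–5 µm long and grow at roughly 0.4–0.6 µm/s.
4. If they remain long and slow, raise the glucose slightly for both strains, staying well below 0.1%, before comparing genotypes.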